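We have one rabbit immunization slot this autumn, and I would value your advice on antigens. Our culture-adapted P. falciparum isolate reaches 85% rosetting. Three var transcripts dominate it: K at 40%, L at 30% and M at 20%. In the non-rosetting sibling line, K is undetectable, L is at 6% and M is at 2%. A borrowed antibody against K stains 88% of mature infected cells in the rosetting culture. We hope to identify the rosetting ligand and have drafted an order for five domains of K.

Spend that order on K, L and M together. All three are abundant and enriched, and nothing you have measured tests function. If a cell can carry more than one PfEMP1, K could have been selected simply by accompanying the ligand. It would still be missing from the sibling line and still stain 88% of cells. Low expression in the sibling excludes neither L nor M.

First, classify the head structures, but drop nobody. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ is promising. DBLα2-CIDRα1.1 suggests EPCR binding, although certain other CIDRα1 heads do mediate rosetting.

Second, produce three NTS-DBLα proteins and the three neighboring CIDRs, which serve as binding comparators and additional immunogens. Leave the remaining domains until later.

Third, add each protein to uninfected red cells, initially at 100 µg/ml for one hour on ice. Measure binding on the flow cytometer, including established rosetting and non-rosetting NTS-DBLα controls.

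Fourth, immunize against all three variants in the autumn slot, using separate animals. Titrate each anti-NTS-DBLα IgG on rosettes from 0.1 to 100 µg/ml for one hour at 37°C, beside an irrelevant-variant IgG. Expect a good blocker to work by roughly 10–100 µg/ml.

Fifth, test every antibody on both lines. Two stained fractions, p and q, share at least p + q − 1 of the cells. Investigate any overlap with CIDR antibodies, cross-adsorption and two-color staining, since it could be cross-reactivity. Co-display is uncommon and not firmly established.

Accept the variant that is on the surface, binds red cells and elicits disrupting IgG. If anti-K fails to disrupt, turn immediately to L and M, but call K a passenger only if it also fails to bind. If nothing binds, verify folding and extend to other domains. Suspect a different adhesin family if rosettes withstand five minutes in 5 µg/ml trypsin.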